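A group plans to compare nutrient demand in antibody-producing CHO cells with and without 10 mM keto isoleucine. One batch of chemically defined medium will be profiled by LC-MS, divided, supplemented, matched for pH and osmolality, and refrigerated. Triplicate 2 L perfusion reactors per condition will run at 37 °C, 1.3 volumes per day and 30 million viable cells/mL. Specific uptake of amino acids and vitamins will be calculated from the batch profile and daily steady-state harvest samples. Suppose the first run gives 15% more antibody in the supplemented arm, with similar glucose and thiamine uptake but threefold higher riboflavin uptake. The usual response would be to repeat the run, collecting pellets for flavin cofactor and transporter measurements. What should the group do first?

Before we explain a threefold rise in uptake, we should remember that we measured disappearance: the original batch concentration minus the harvest concentration, scaled by flow and cell density. An error in flow or cell counts would move glucose and thiamine too, so we can drop that. A single batch excludes lot differences, and pH and osmolality were matched. Greater flavin demand is conceivable, since branched-chain keto acid breakdown uses flavoenzymes, but those cofactors are recycled, and 15% more antibody does not readily explain a tripling.

Now consider our starting value. It was measured before supplementation, whereas the harvested medium has also been stored, held in feed lines and warmed to 37 °C. Any chemical loss along the way gets credited to the cells. The unsupplemented arm accounts for that only if the loss is equal in both media, and it may not be. Riboflavin is light sensitive, and excited flavins can react with alpha-keto acids, which we have added at 10 mM to one arm. That could spare glucose and thiamine, and would repeat in all three reactors. We do not know the light exposure, so this remains a risk. The supplement could also suppress riboflavin's LC-MS signal. Pellets from another run would resolve neither possibility.

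We should therefore first run both media without cells, reproducing the actual storage and lighting, followed by about 18 hours at 37 °C, the mean residence time at 1.3 volumes per day. We measure riboflavin at the start, after storage and after warming, including foil-wrapped duplicates to isolate light and a labeled riboflavin internal standard to correct for suppression. I am confident this is the right first step, though unsure how much of the gap it will explain. Only a difference remaining after we account for cell-free loss would justify another perfusion run.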